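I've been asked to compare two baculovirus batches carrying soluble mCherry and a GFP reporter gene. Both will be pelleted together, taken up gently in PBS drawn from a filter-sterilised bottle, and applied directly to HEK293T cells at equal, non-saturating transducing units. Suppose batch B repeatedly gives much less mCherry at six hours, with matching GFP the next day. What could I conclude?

Unequal dosing is the obvious suspect, but matched transducing units and matching GFP dispose of it. Still, a fragile component would be missing while a sturdy one survived, and purification can create that pattern by stripping whatever is weakly retained. Filtering concentrated baculovirus can do so, probably by shearing the envelope and spilling protein while the genome remains deliverable.

That explanation requires concentrated particles to cross a membrane. In my plan, only the buffer is filtered, before it ever meets the pellet, and the resuspended particles go straight onto cells.

I can therefore take the result at face value: batch B delivers less protein per transducing unit. I'll run the comparison as written and, if it comes out that way, choose batch A.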